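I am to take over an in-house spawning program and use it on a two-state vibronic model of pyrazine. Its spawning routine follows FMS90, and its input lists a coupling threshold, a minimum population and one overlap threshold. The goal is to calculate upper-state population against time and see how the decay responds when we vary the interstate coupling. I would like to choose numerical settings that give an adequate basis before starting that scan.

There is only one overlap threshold in that input, although the FMS90 procedure makes two overlap decisions. It demands that the child overlap its parent by more than omax at spawning, and then that the back-propagated child overlap existing functions by less than omax. Our program inherits this conflict, so pushing the number upward won't converge anything.

In the two-dimensional butatriene cation model, transfer is slowed at both 0.9 and 0.1 by the loss of useful children. In my scan, I could misread such a delay as the physics of weaker coupling.

I'll begin at 0.6. For convergence I'll use the equivalents of poptospawn, held at 0.01 or less, and csthresh, reduced until populations are stable. Then I'll run matching initial conditions at overlaps of 0.4 and 0.6, logging accepted and rejected spawns, since norm and energy won't expose omissions. If the populations match, the scan uses 0.6. If a gap persists with more initial conditions, I'll try going down for parent-test rejections or up for redundancy rejections.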